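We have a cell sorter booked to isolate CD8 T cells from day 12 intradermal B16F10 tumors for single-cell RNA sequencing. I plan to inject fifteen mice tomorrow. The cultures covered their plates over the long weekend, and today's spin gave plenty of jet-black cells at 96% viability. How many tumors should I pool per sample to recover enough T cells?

Move the sorter booking, because any pooling plan depends on tumors that these cells may fail to produce. A jet-black pellet after overgrowth suggests that B16F10 has entered a less tumorigenic state, even with its membranes intact. You risk having too little tissue and too few independent samples.

Discard those plates and recover a frozen vial in DMEM with 10% serum. Split initially at 50–60% coverage, then keep all three to five passages under 80%, including over weekends. Whenever you centrifuge, confirm that the pellet is white or gray. Only then does viability of at least 95% qualify the batch.

Give a few pilot mice 2 × 10^5 viable cells each, and look for 2–4 mm tumors on day 4. On day 12, count the sorted CD8 cells from each tumor. Divide your required input by a yield near the low end and round up to get the pool size, since even good tumors range over about 5–15 mm.

Photograph the pilot pellet too. The link with color comes from a single laboratory and deserves checking in your stock.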